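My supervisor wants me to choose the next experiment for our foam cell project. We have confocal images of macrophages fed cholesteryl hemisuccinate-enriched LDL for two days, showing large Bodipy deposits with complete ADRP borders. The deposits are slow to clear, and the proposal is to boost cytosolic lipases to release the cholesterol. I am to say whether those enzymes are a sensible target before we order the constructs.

The hemisuccinate is what catches my eye. With that cargo, ADRP can ring lipid held in endolysosomes, where cytosolic lipases cannot reach it. Before ordering anything, I will co-stain LAMP-2 and profile the ringed deposits in single slices, using a threshold that leaves acetylated LDL droplets negative. LAMP-2 peaks flanking Bodipy mean an endolysosome, whatever ADRP shows. The lipase plan makes sense only if much of the Bodipy volume has ADRP without that ring. Other labs report mixed results, so I must check whether this happens in our cells at all.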